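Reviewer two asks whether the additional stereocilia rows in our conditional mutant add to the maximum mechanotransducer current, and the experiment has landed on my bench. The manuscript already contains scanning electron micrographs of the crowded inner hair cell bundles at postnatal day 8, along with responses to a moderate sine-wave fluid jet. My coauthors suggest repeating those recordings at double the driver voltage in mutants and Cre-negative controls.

Doubling the voltage risks splitting the mutant bundles while some channels are still unrecruited. We could then tell the reviewer there is no difference because our stimulus had destroyed it. The moderate setting may also fall short, even where the traces plateau.

My plan is to stay below damaging drive and bias the bundle toward its tall edge. I will record a reference burst, apply a step of about 100 ms, and repeat the burst unchanged. Starting at 25% of the sine's peak voltage, I will enlarge the step in small increments until it brings no further gain. If I hold it through the repeat, the negative half-cycles must still shut the channels. Anything recorded after rows part gets excluded.

The reply will give both mean peak-to-peak currents and the repeat divided by the reference, by genotype. A quotient above one suggests the sine left current untapped, provided that bursts paired without a step show no such rise. I will say that the technique rests on limited evidence, and label responses that never saturate as lower bounds.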